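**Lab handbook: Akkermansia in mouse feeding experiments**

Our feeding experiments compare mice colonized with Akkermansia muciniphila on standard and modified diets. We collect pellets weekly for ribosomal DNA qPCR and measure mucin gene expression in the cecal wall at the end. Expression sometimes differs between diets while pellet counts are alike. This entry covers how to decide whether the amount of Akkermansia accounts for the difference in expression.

1. **Collect cecal contents, feces and tissue from every mouse, including uncolonized controls.** Pellets show what leaves the gut and may stay constant while the resident population falls.
2. **Extract about 150 mg of each contents or fecal sample, recording the weight.** Bead-beat before and after five minutes at 95°C so that lysis is thorough and consistent.
3. **Run qPCR against purified amplicon diluted from 10⁷ copies downward.** Standard copies/µL equal (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies per gram, because copies are not cells.
4. **Plot expression against cecal and fecal copies separately.** This shows which sample tracks the tissue. Do not substitute a metabolite level, which can stay high as its producer declines.
5. **Fit expression against cecal burden, diet and sex before proposing a direct dietary effect.** One shared line supports a burden explanation, while a gap at comparable burdens suggests something more. Both are associations.

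This precaution comes from limited work on Tritrichomonas and tuft cells. Use step 4 to check whether it holds for Akkermansia.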